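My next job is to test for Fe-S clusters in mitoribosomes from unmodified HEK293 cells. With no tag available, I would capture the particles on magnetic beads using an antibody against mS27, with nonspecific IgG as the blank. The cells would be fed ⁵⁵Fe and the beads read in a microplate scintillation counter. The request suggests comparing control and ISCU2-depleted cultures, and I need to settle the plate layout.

Changing the capture and the counter doesn't change what the cells do. Without enough ISCU2 they accumulate iron, and my counter can't tell that iron from cluster iron. Tagged mitoribosome pull-downs may show higher counts after this knockdown, so mine could too. Labs have had mixed results, which means my plate has to answer the question locally.

I'll give wells to lysate, antibody beads and IgG beads from both control and depleted cultures, and divide every count by input protein. Blots will verify depletion and show how much ribosome I caught. A quiet IgG well won't be enough reassurance, since surplus iron could conceivably ride on the ribosome itself.

I'll also reserve wells for joint depletion of mS25 and bS18m, the subunits that hold the clusters. My antibody's target isn't one of them, which suits this design.

If ISCU2 loss reduces the signal with blank and recovery unchanged, I'll accept it. If it doesn't, I'll turn to the subunit wells, and call the iron particle-bound if they approach IgG levels with lysate counts similar to control.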